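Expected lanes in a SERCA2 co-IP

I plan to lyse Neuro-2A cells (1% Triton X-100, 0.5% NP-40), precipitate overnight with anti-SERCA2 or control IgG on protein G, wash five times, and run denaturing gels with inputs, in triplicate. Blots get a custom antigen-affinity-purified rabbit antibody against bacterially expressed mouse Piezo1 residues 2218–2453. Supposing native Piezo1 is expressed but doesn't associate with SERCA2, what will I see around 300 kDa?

You should see a Piezo1 band near 300 kDa in the input, possibly faint at native abundance, and no band above background in either the anti-SERCA2 or control IgG lane.

Without an association, Piezo1 stays in the supernatant, and five washes remove nearly all carryover. Could the custom antibody detect something else there? That protein would have to cross-react despite affinity purification, run near 300 kDa and be selectively retained by anti-SERCA2, which is an unlikely combination. SERCA2 itself runs near 110 kDa and reduced antibody chains near 50 and 25 kDa, well below this region. Any trace of nonspecific sticking should look similar in both precipitates.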